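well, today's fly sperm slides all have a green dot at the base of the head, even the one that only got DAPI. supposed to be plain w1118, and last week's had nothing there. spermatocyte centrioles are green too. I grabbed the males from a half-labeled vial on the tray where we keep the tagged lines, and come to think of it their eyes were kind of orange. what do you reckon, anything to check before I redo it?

You almost certainly picked up one of the tagged lines. w1118 eyes are white, orange suggests a mini-white transgene, and green centrioles on a DAPI-only slide fit a GFP-tagged centriole protein. Your staining is probably fine.

Before you redo it:

1. Compare eye color with flies from a clearly labeled w1118 stock. Look through the suspect vial too, since a mix of colors could mean a cross or contamination.
2. Squash testes from one male of each in PBS and look in the green channel at today's settings. Dots in only the orange-eyed male settle it in about ten minutes.
3. In the unlikely event that both are clean, put true w1118 through today's fixative, DAPI and mountant to check for reagent contamination or antibody carryover.

Then repeat with confirmed white-eyed males and the same protocol, keeping a DAPI-only slide. Set the mystery vial aside and ask whose it is, because eye color won't tell you which tag it carries.

Relabel today's slides as unknown genotype. They can't serve as w1118 controls, and any green antibody signal is confounded, but red or far-red staining may still give you a useful preview with a free centriole marker.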